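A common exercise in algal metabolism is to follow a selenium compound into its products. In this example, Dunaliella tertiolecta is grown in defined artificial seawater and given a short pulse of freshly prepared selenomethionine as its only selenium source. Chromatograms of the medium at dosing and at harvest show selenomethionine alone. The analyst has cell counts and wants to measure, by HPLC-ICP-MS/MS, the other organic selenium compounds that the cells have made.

The natural first choice is to centrifuge the cells and wash them in cold isotonic saline, and here that choice is sound.

Saline falls short when algae have been grown in selenite. That ion can cling to cell surfaces through the washes and then appear in the extract as though it had been inside. Adding phosphate to each wash helps remove it. In this experiment, however, the only source is selenomethionine, and the medium shows no selenite at either end of the pulse. There is no external selenite load for phosphate to remove, so the ordinary preparation can go ahead.

1. Prepare saline matched to the osmolality of the growth medium, and cool it on ice. The match matters because Dunaliella has no rigid wall, and osmotic shock can release its metabolites.
2. Centrifuge a known volume of culture at 4 °C, using the gentlest setting that recovers the cells well. Remove as much medium as possible.
3. Gently resuspend the pellet in cold saline, centrifuge again, and discard the supernatant. Repeat twice to dilute the medium held between cells.
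4. Count a small portion of the last suspension so that handling losses do not distort the result.
5. Freeze the drained pellet promptly in liquid nitrogen to halt metabolism.
6. Extract all pellets in the same way, alongside a procedural blank, and run the extracts with the available standards.
7. Calculate the amount of each product per cell by multiplying its concentration by the extract volume and dividing by the number of cells extracted.

The compounds of interest were not detected in the medium, so traces of trapped liquid will contribute little to their peaks. They can be reported as cellular products in the usual manner. As in any chromatographic analysis, assignments based on retention time alone remain provisional, and unmatched peaks should be listed as unknowns.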